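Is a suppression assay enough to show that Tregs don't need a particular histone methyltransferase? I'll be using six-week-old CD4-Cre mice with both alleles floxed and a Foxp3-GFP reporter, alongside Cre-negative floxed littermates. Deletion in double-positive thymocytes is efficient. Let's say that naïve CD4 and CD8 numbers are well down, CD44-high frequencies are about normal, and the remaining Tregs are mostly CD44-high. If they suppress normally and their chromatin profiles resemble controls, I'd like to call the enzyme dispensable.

Genotype the very Tregs you intend to assay before you profile them. When CD4-Cre mice lose naïve cells, the remaining CD44-high cells, regulatory cells included, can be ones that escaped deletion. This can occur in young animals with unremarkable CD44-high frequencies. Normal suppression and chromatin could then simply mean that both tubes contain cells with the enzyme. Your thymocyte result doesn't settle this.

Start by sorting GFP-positive Tregs at six weeks, keeping CD44-high and CD44-low cells apart if numbers permit. From the same mice, collect naïve, CD62L+CD44+ and CD62L−CD44+ cells from both conventional CD4 and CD8 populations. The distribution of escape differs between knockouts, so no fraction can stand in for another.

Next, extract DNA from each and run a PCR giving distinguishable products for the floxed and deleted alleles.

If you get both products, I'd try qPCR first to estimate the mixture. Calculate ΔCt = Ct(floxed exon) − Ct(unaffected locus), subtract the corresponding value for Cre-negative floxed cells, and take r = 2^(−ΔΔCt). A cell may keep one allele or both, so the share with an intact copy is between r and min(2r, 1). An r of 0.3, for instance, would mean 30–60% of cells. Subtract that share from your counts, and don't present bulk assays on that fraction as measurements of pure mutants.

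If you can't establish deletion by PCR or validated protein staining, describe the surface phenotype without calling the cells mutant.

Finally, let the genotype decide the claim. If undeleted Tregs have taken over, report escape and conclude that mutant cells fail to persist or compete, which argues against dispensability. If the Tregs are fully deleted, run the suppression and chromatin assays against CD44-matched controls, and take normal results as evidence that the enzyme is unnecessary for the properties you measured.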